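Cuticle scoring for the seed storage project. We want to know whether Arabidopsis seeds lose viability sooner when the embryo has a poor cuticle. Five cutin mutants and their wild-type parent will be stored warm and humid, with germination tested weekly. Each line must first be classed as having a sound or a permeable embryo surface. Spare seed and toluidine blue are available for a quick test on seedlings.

1. Base the classification on dissected embryos. Leaky etiolated seedlings can come from a cutin-biosynthesis mutant whose expanded, immature embryos stain about normally, so the quick test could put a line in the wrong group.
2. Label flowers on opening, and harvest when wild-type embryos are full-sized but immature and keep dye out. Younger ones stain naturally, with uptake first dropping clearly at mid torpedo.
3. Dissect mutants, wild type and leaky ale1-4 side by side. Verify equal stages and remove wounded embryos, because delay or damage can mimic a defect.
4. Dip them in baskets for one minute, initially using 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20. Wash five times in plenty of tap water to clear loose dye.
5. Score around 30 per line, but only if wild type is unstained and ale1-4 is stained. Otherwise, fix staging, handling or dye first.
6. Where only seedlings leak, repeat on fresh embryos with a longer dip beside wild type, since a brief one may miss mild leakage.
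7. Group the lines as "embryonic leak detected" or "no embryonic leak detected", and compare longevity between those groups.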